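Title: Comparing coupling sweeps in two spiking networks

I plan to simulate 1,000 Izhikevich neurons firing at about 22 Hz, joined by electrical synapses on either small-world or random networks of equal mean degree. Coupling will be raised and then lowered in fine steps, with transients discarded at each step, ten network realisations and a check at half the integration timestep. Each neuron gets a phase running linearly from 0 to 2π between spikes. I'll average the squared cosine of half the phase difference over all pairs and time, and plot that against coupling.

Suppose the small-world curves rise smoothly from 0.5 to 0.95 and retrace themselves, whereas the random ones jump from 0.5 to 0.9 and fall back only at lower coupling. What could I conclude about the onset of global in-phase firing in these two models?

You could conclude that, at this network size and sweep duration, global in-phase firing emerges gradually and reversibly in the small-world model, but abruptly and with hysteresis in the random model. The latter is the pattern usually called explosive synchronization.

Your measure supports that reading directly. The squared cosine of half a phase difference equals one half plus half the cosine of the full difference. Averaged over all pairs of 1,000 neurons, this is almost exactly (1 + R²)/2, where R is the Kuramoto order parameter. A value of 0.5 therefore means essentially no global alignment, while 0.9 and 0.95 correspond to root-mean-square R values of about 0.89 and 0.95. Both networks end up with most neurons firing close together in the cycle.

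A value of 0.5 could also come from travelling waves or balanced antiphase clusters, so it need not mean that the neurons are independent. That does not affect your question, because neither pattern is global in-phase firing, and neither could give a value of 0.9.

The small-world curves retrace themselves, so each coupling gives the same degree of alignment from either direction. In the random networks, there is a range of coupling in which both an unaligned and an aligned state persist, and the history decides which you see. Fine steps make it unlikely that you have skipped over a gradual rise, and discarding transients guards against a loop caused by simple lag. Agreement across realisations and at half the timestep would exclude an unusual graph or a timestep artefact.

Since the neurons, synapse type and mean degree are matched, you can attribute the difference in onset to how the connections are arranged. Report the coupling range of the smooth rise, and the upward and downward thresholds for the random networks.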